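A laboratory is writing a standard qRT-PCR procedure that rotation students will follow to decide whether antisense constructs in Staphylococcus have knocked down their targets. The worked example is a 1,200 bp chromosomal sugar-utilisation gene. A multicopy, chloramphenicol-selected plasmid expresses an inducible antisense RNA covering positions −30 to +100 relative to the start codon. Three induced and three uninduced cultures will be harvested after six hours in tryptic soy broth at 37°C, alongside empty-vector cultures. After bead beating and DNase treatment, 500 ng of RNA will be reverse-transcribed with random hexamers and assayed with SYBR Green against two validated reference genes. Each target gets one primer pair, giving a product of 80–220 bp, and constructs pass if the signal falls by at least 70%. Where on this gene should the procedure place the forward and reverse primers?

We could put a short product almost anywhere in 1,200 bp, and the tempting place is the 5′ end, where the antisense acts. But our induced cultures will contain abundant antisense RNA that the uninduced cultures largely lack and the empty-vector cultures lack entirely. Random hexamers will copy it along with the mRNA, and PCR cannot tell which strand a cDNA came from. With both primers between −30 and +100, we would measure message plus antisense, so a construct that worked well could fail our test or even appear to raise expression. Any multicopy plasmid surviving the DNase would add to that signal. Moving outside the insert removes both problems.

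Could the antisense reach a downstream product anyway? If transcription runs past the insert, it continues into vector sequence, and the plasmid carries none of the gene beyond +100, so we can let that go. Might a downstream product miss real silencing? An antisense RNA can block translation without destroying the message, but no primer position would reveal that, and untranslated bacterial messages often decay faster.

Suppose, though, that the message is cut where the antisense pairs with it. It can no longer make its protein, yet a downstream product will keep reporting it until the remaining 1,100 or so nucleotides are cleared. We cannot tell from these facts how quickly that happens. If the fragment lingers at more than 30% of the control level, our only primer pair will fail a working construct.

We can avoid depending on its fate by requiring a template that is continuous across most of the paired site. Only one primer needs to lie outside the insert, because the antisense and plasmid cannot amplify exponentially without both sites. Such a product falls whether the message is cut between the primers or destroyed entirely.

We therefore put the forward primer at about +10 to +30 and the reverse primer complementary to about +170 to +190, giving roughly 180 bp. Reports differ on how much position matters, so we should compare this pair with a downstream one once, on the worked example. Abundant antisense might also hinder reverse transcription and exaggerate the fall, so in that trial we mix equal amounts of induced and uninduced RNA and confirm that the signal matches their average on a linear scale.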